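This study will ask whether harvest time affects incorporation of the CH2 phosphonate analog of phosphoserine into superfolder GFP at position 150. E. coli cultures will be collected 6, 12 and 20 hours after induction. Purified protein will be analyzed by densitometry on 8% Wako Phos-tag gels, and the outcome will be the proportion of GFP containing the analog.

Electrophoresis will be brief, initially 25 mA for 100–120 minutes, with timing judged from E. coli serine, phosphoserine and analog standards. Waiting for serine and phosphoserine to resolve is unnecessary, because the analog form migrates far more slowly than both and separates first. Gels will therefore be accepted with those two standards overlapping, provided the analog standard is distinct. The high band aligned with that standard will be scored, and its residue verified by tandem mass spectrometry. Harvest times will be compared using upper / (upper + lower).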